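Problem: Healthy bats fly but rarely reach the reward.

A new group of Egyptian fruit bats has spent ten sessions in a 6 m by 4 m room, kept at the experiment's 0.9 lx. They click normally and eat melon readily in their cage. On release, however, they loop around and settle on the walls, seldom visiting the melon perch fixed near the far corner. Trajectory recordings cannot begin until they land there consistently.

The usual response is to add sessions or replace the poor performers, but both leave the probable obstacle in place. At 0.9 lx, inexperienced bats may be unable to see enough to learn where the perch is, although that much light can suffice once they remember its location.

Raise the room to about 28 lx and allow free flight until they find the melon. Put some out of reach elsewhere so that smell is no guide. Then train from changing release sites, with a three-minute break after landings, until every bat achieves 80% on two days in a row.

Restore 0.9 lx without disturbing the perch, since even 15 cm matters in dim light. Start recording each bat when it has met the same target again. Extra circling is normal, so credit eventual landings and tally direct ones separately.

This remedy has been tried on few animals, and the visual explanation is unproven. Watch whether scores climb under the lights. Do not use it if your question is how bats learn without sight.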